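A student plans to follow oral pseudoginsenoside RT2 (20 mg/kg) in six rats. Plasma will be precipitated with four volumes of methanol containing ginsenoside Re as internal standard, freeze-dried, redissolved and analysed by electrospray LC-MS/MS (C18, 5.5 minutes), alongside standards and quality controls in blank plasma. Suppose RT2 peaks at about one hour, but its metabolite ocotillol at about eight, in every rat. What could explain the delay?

RT2 is a glycoside, and ocotillol is what remains once its sugars are removed. A 250 g rat receives 5 mg, or about 6 µmol. Such a large, polar molecule is poorly absorbed, so an early plasma peak can come from a small fraction taken up in the upper intestine while most of the dose travels on. Gastric emptying takes roughly an hour, and reaching the caecum roughly two to four hours. Bacteria there can remove the sugars in sequence, through RT5, releasing the more permeable aglycone over several further hours. Stomach acid could also cleave sugars, but that would favour an early appearance.

Co-eluting plasma components could distort the curves, since methanol leaves phospholipids in the extract, and the polar Re standard will not track suppression of the later-eluting ocotillol well. To move the apparent maximum from one hour to eight, however, suppression would probably have to change severalfold with sampling time in all six rats. Differences between plasma samples are more plausibly tens of percent, and the plasma calibrators compensate for the shared effect. This could alter peak heights, but is unlikely to create a seven-hour delay.

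Slow elimination could also postpone the peak, because a metabolite keeps rising until its removal matches its formation. If RT2 had a half-life of roughly two hours, only about a tenth of its peak level would remain at eight hours, and ocotillol formed from it would need a half-life of roughly a day to peak so late. It would also rise fastest early on, whereas formation in the lower gut predicts an initial lag.

The delay is most likely real, reflecting transit of unabsorbed RT2 to the caecum and colon, stepwise bacterial deglycosylation, and absorption of the ocotillol released. Anaerobic incubation of RT2 with fresh and heat-treated caecal contents would test this, and antibiotic pretreatment should markedly reduce the late peak.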